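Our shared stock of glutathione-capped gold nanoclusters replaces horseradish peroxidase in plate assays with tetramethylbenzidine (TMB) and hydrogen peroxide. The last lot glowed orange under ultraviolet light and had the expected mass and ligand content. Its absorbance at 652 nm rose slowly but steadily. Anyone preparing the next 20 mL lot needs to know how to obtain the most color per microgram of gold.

The customary preparation heats gold salt and glutathione as mixed, near pH 2. This forfeits most of the possible activity while passing routine composition checks.

1. Add 2.00 mL fresh 20 mM chloroauric acid to 14.72 mL water, followed quickly by 3.00 mL 20 mM reduced glutathione, to supply 1.5 thiols per gold.
2. Raise the unheated mixture to pH 10, starting with 280 µL 1 M NaOH. This is the decisive step, worth a factor of about thirty in rate.
3. Hold at 70 °C and 500 rpm for 24 hours. Leave out borohydride and ethanol, which yield poorer catalysts.
4. Clear leftover reagents by three spins into phosphate-buffered saline (10 kDa, 5,000 × g, 15 minutes), then pass through a 0.22 µm filter.
5. Record initial, blank-corrected TMB slopes with 1 M peroxide at pH 3, as neutral wells develop slowly.
6. Test a small NaOH-free lot at the same gold concentration, because the expected gain rests on little evidence. If the difference is slight, recheck the synthesis pH and try several base doses.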